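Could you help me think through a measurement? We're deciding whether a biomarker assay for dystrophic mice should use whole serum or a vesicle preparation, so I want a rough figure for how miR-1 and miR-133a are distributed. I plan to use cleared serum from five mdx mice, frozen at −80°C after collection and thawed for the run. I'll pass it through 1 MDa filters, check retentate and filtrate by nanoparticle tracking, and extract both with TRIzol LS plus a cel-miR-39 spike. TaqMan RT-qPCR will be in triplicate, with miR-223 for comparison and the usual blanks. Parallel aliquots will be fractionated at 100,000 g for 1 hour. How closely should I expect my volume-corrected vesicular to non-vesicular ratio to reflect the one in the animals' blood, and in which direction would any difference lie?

If the final ratio were wrong despite clean blanks, good spike recovery and a particle-depleted filtrate, the error would most likely have arisen before extraction. The spike sees nothing earlier, and particle tracking does not show which carrier holds the RNA.

One candidate is the thaw, which could rupture vesicles and shift their cargo into the soluble fraction. To turn a true 60% vesicular share into an apparent 10%, however, about five-sixths of the cargo would have to escape and survive. Small vesicles in protein-rich serum generally tolerate a single thaw from −80°C well. Even a rough allowance of 20% release would only move a true 10% share to 8%, so freezing is unlikely to change the decision.

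The separation is a larger source of error. A 1 MDa filter retains some protein complexes and lipoproteins, especially as it fouls, along with residual liquid. If 5% of the volume remains unwashed, it holds at least roughly 5% of the soluble microRNA, which matters when the true vesicular share is small. Conversely, an hour at 100,000 g leaves some vesicles unpelleted in viscous serum. Diluting the serum, washing the retentate and comparing summed recovery with unfractionated serum would limit or expose these errors.

Clotting also adds platelet vesicles. This can substantially alter miR-223, but should contribute little to the muscle-derived miR-1 and miR-133a that are so elevated in mdx mice.

The measured ratio should therefore be a fair rough guide to that in blood, plausibly within about twofold, though less precise if the vesicular share is only a few percent. Filtration will tend to overstate it, centrifugation will tend to understate it, and thawing may lower it slightly. Both microRNAs will most likely be predominantly non-vesicular, consistent with leakage from damaged fibres, and agreement between the methods would justify using whole serum.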